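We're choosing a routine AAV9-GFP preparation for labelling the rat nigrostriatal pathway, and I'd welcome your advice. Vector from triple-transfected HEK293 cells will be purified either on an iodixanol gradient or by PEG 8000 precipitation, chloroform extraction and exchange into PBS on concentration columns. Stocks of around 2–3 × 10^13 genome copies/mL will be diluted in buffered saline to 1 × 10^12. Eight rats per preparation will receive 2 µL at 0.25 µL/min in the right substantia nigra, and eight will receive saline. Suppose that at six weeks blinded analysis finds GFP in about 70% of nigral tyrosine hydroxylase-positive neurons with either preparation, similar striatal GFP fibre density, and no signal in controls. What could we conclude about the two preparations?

Let's follow a capsid through each route. In one, it spends hours in iodixanol; in the other, it is precipitated, shaken with chloroform and washed into PBS. AAV has no lipid envelope and tolerates chloroform well. It is then diluted twenty- to thirtyfold, waits in a tube and syringe, and enters the brain over eight minutes. Some particles may stick to surfaces, but both preparations face that step, and the labelling shows that plenty arrive functional.

Now let's take the neuron's view. It receives about 2 × 10^9 genome copies in its neighbourhood, along with any residual reagent or cell protein. Could one preparation injure neurons, so that they lose tyrosine hydroxylase and drop out of our denominator? Buffer exchange and dilution make substantial chemical injury unlikely. A loss large enough to matter should also thin the labelled striatal fibres, and those are similar. We can confirm this by comparing tyrosine hydroxylase-positive counts with the saline group in the sections we already have.

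Finally, a neuron scores positive whether it receives just enough vector or much more. If 70% reflects how far the injection spreads, a severalfold potency difference could be hidden. That would matter for a claim of equal infectivity per genome, but it does not affect choosing a preparation to use at this dose.

We can conclude that both preparations label the rat nigrostriatal pathway effectively and comparably at this dose and six weeks. We can reasonably choose on cost, time and equipment, which would favour PEG and chloroform if avoiding ultracentrifugation is useful. We would not extend the result to equal purity or equal performance at lower doses.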